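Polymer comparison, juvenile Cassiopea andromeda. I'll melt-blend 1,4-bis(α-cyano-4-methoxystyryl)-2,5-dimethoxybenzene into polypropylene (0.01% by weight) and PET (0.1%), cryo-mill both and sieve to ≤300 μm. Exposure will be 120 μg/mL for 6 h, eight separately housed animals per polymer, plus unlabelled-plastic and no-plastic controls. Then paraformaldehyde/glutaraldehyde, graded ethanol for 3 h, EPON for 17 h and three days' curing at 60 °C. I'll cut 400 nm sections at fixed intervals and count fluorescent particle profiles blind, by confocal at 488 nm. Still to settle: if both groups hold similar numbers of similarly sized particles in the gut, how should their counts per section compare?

Counts per section should be similar, although polypropylene profiles will probably look dimmer.

Could processing or thin sectioning leave too little dye to see? Even 0.01% is roughly 0.2 mM, or a few thousand molecules per confocal spot in a 400 nm section, which is ample. The dye is blended throughout the plastic, largely shielded from quenchers, and neither ethanol nor EPON swells these polymers much. Warm curing may draw some from polypropylene's surface and finest fragments, but the larger particles, which supply most profiles, should stay visible.

I'll set detection against the unlabelled controls, keeping polypropylene clearly above background, and compare profile numbers per animal, since brightness reflects dye loading.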